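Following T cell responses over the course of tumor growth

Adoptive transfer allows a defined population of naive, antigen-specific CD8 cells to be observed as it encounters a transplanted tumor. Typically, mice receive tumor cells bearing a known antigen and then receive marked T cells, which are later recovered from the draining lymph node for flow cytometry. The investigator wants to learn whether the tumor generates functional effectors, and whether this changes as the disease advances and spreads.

The choice of transfer days matters most. An immediate transfer seems a natural stand-in for early cancer, but its vigorous response is probably an artifact of dying injected cells activating antigen-presenting cells. Setting it against a late transfer changes both the age of the inoculum and the state of the node.

The informative condition lies between them. With melanoma seeded in lung, expect small established nodules to activate naive cells in tumor-free nodes while yielding few IFNγ producers. This can appear within a week, and even with tumors that neither progress nor invade.

First, schedule transfers just after injection, after establishment but before invasion, and after invasion. Regard the earliest as a positive control. Include unchallenged hosts and keep the time to harvest constant.

Second, run a noninvasive line alongside, since an aggressive tumor may enter the node during the assay.

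Third, determine nodal status on both transfer and harvest days. Quantify a tumor-specific transcript against a housekeeping gene by PCR, taking the cutoff from unchallenged nodes. Calibrate with 1 to 1,000 added tumor cells; roughly ten cells per million can be detected. Corroborate by outgrowth or fluorescent labeling.

Fourth, assay the transient marker CD69 at 24 hours. In separate animals, stain for intracellular IFNγ five days after transfer, following a five-hour peptide restimulation.

Finally, combine the measurements. Poor IFNγ production suggests ignorance only when CD69 fails to rise. If CD69 rises normally, confirm proliferation by dye dilution and exclude diversion to IL-4, IL-5, IL-9, IL-10 or IL-17 before concluding that differentiation is incomplete. Finding this in persistently clean nodes shows that invasion is unnecessary.

The mechanism is unresolved, with insufficient dendritic cell activation and tumor-derived suppressive factors both possible. Evidence is also limited and inconsistent between laboratories, so use this time course to test the pattern for each antigen and site.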